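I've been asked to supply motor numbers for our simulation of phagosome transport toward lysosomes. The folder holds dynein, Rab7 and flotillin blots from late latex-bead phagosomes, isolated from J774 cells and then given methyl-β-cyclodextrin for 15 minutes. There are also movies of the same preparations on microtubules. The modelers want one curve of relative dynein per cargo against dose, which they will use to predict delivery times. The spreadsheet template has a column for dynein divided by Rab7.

A normalized band, relative to control, is the fraction of target retained divided by the fraction of reference retained. Extracting cholesterol from these phagosomes can strip about half the Rab7 and flotillin while dynein stays bound and becomes less clustered. That column would then read 1/0.5 = 2, and the simulation would get twice the real number of motors. Inferring numbers from the movies would err the other way, because transport can fail with every motor still attached.

So the curve must be dynein per phagosome. I'll match samples by OD600 against a bead standard curve, rerun the doses within the blot's linear range, and report dynein and Rab7 separately. Filipin will confirm extraction. Any reference protein has to prove stable first.

The modelers also need arrangement as its own input. I'll immunostain 2 µm phagosomes and trace confocal intensity around at least 20 per condition, blind. Each trace's mean gives amount, which should agree with the blot, and its standard deviation gives patchiness. A steady mean with a falling deviation suggests dispersal, though diffraction hides the fine structure.

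For function, I'll score motile fraction and velocity, then use the optical trap to measure time above half-maximal load at matched stall forces. Poor teamwork should mean fewer movers and shorter stalls at normal speed. Dynein-coated beads treated alongside will check for direct inhibition.

Before the model blames dispersal, I have to separate it from Rab7 loss, since cyclodextrin causes both. I'll disperse clusters with purified lipophosphoglycan, verify that cholesterol, Rab7 and dynein all remain, and repeat the transport measurements.

Results differ between labs, so I'll hand over our own measured retention. I'll also flag that it applies to briefly treated, isolated phagosomes. Predicting delivery in intact cells, where recruitment continues, needs fresh measurements.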